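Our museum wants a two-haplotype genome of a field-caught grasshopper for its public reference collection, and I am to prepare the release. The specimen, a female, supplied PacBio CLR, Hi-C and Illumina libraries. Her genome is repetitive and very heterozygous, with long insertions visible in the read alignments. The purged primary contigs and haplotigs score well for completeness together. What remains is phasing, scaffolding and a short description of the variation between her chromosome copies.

That good completeness score describes the input, and I cannot assume the release will inherit it. FALCON-Phase ordinarily minces away whatever lies outside a haplotig's outermost alignments. With insertions like hers, tens of megabases could go without an error message.

I will measure this by subtracting minced length from combined input length, setting unplaced haplotigs aside in the accounting. If the shortfall is tiny, my version is fine. Otherwise I will change the coordinate conversion so that each placed haplotig is recorded from position zero through its entire length, anchored where it aligned, and mince again before mapping Hi-C reads.

My acceptance test will be Merqury on the pooled phases against the pre-phasing spectrum. The peak of absent heterozygous k-mers should stay almost unchanged. I will also look at duplication within each phase.

I will scaffold the pseudohaplotypes but describe variation from unzip-style haplotigs aligned to phased primaries, because pseudohaplotypes make regions without a haplotig appear homozygous. Experience with the edit is slight, so the release notes will say that restored ends have uncertain position and phase.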